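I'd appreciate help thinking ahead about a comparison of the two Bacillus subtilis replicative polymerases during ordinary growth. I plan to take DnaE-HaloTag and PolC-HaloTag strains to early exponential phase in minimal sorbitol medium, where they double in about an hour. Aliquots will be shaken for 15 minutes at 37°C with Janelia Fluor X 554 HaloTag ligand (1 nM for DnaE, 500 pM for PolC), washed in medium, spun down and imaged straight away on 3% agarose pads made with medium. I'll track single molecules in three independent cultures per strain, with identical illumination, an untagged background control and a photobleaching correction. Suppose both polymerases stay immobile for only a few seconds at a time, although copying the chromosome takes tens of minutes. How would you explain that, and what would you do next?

Let's put the two timescales side by side. A fork moving at roughly 500 nucleotides per second covers a kilobase or two in a few seconds, about one Okazaki fragment. Each fork must copy around two megabases, but nothing requires one polymerase molecule to do all of it.

Could we have stressed the cells with dye and made their polymerases fall off? That would require substantial disruption of replication from a 15-minute exposure to at most 1 nM ligand, far below concentrations routinely used for live-cell labelling. We are also labelling only some of the molecules, then washing. That explanation is very unlikely, and comparing growth with mock-labelled cells would be ample reassurance.

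Could we be timing the dye's disappearance instead? That matters if bleaching is much faster than departure, because the correction then becomes unstable. We have planned for bleaching, so provided a stably bound reference lasts appreciably longer under the same illumination, we cannot turn minutes of binding into seconds this way.

We should read this as polymerases exchanging with a free pool while the replisome carries on. Brief DnaE visits fit its job of extending RNA primers before handing over to PolC. Brief PolC visits suggest that the main replicase is also replaced frequently, although immobility alone does not prove synthesis. Next, we would add a DnaX marker to confirm that the pauses occur at forks, vary the dark interval between frames to reveal any longer-lived population, and inhibit PolC with HPUra to see whether residence depends on ongoing synthesis.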